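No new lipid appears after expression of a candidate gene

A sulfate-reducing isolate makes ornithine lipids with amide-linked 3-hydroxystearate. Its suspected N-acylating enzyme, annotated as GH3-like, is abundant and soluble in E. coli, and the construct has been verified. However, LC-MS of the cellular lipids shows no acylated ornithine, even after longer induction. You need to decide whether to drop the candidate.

Keep the candidate until you have assayed it in supplemented lysate. Active GH3-like enzymes can appear silent in cells, possibly through a shortage of free fatty acid. Acid added to the medium may simply become acyl-CoA.

1. Prepare candidate and empty-vector extracts at about 1.5 mg/mL protein.
2. Test palmitate and 3-hydroxystearate separately. Relying on the native hydroxy chain risks a second false negative, because its signal can be far weaker.
3. Dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100. Sonicate in Tris for 20 minutes.
4. Assemble 200 µL containing the dispersion, 100 µL extract, 50 mM Tris (pH 8), 5–10 mM ATP, 10 mM MgCl₂ and ornithine (1 mM is an untested starting point).
5. Incubate for 30–60 minutes at 30°C, extract by Bligh–Dyer and pool replicates.

Look for N-palmitoyl ornithine at [M+H]⁺ 371.327, and for singly and doubly acylated hydroxy products. Accept peaks that require the gene and decline steeply without ATP, magnesium or fatty acid. Only one enzyme underlies this advice, so try myristate and stearate too.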